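See a strong reporter signal in a cotton seedling, and you might hastily call it the promoter's normal activity. But the gene was delivered by Agrobacterium, and the strains that give more signal, for reasons unknown, also provoke more wound-responsive transcription. With a wound-sensitive promoter, you may partly be reading the infection.

Or take tissue dissociated on ice for RNA sequencing. You find heat shock transcripts and credit them to the animal, although cells go on making them during the digestion, even in the cold. In both cases, the specimen has reacted to being prepared. Now try this one.

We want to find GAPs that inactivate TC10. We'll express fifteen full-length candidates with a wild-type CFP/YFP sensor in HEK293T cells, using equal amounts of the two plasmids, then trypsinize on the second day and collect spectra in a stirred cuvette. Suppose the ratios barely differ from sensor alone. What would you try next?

Ask what corresponds to the infection and the digestion. It's the trypsin step, the last thing that those living cells experience. Our two examples gained signal, though, and you couldn't guess from them that this one loses it. The TC10 sensor is almost fully on in attached cells, and trypsinization alone sends it to baseline. More GAP plasmid can't lower it further, and you would throw away good candidates.

So next, leave the cells where they grew. Use a coated plate, and read the monolayers from underneath at about 48 hours. Check that sensor alone sits near a constitutively active mutant, well above an inactive one, and that p50RhoGAP brings it down. Bring back the trypsin when you screen GEFs, because an activator shows best against that low baseline.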